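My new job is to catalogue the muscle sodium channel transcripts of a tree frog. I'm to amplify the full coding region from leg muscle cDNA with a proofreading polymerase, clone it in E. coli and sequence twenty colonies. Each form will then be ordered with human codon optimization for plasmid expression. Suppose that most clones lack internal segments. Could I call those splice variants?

I'd be describing a natural population from the members that survive passage through another organism. That passage can both alter and sort them. If complete copies hinder growth, incomplete ones will be overrepresented, however scarce they were at the start.

Poison frog NaV1.4 undergoes deletions and rearrangements in E. coli, probably helped by such sorting. I don't know that my frog's gene does, but if so I'd overcount short forms and might name isoforms that no muscle makes. I should sequence PCR products directly and test for each new junction in cDNA that has never been in bacteria. A real splice variant should be detectable there. Gaps found only in clones would point to the cloning.

I also can't count on the optimized orders to rescue the full-length form, because the poison frog gene stays unstable after that treatment. What stabilizes it is deliberately making the DNA as different as possible while preserving the protein. If my independent clones keep rearranging, I'll try that for the expression work. Starting from the directly read sequence, I'll take the furthest synonym for each codon, remove new repeats and promoter-like motifs, check the translation and switch off the supplier's optimizer. Then I'll test regrowth, and digest and fully sequence each preparation before using it.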